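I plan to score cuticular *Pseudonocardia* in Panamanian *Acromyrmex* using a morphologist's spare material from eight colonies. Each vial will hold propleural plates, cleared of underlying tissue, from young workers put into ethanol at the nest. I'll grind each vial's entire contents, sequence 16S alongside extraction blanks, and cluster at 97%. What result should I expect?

Such tiny samples make people fear reagent contaminants, but you have blanks to reveal those. The more interesting matter is that you are reading location from a bulk extract, which goes wrong when something adjacent contributes the same signal. In epithelial cultures, for example, flow cytometry counts stray cells lying on the sheet as members of it.

That error requires a second compartment in the tube. Whole ants provide one, because several lineages have gut *Pseudonocardia* that falls in the same cluster as the cuticular form. Your vials contain only plates, so there is no gut to contribute. Nor could workers preserved at the nest have picked up bacteria in captivity, as some fungus-farming ants do.

Expect consistent *Pseudonocardia* well above the blanks, since this genus is a natural carrier, although it need not dominate the reads. Grind and sequence as planned, and record consistent positives as natural cuticular carriage.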